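A cancer researcher would naturally assume that calipers placed around a mouse's cheek tumor measure tumor. When it is small, they largely measure the surrounding muscle, so imaging is needed to establish how much growth is really there.

Similarly, an ordinary antibody test for the blood protein ANGPTL3 counts apparently inactive single chains together with the three-chain form that inhibits a fat-processing enzyme. Both methods respond to more than the thing of interest, and read high.

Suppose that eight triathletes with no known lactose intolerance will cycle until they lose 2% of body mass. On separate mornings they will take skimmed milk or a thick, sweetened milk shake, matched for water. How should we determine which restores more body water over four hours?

The tempting measures, weight regained or intake minus urine, are inclusive totals, and these exaggerate any single ingredient.

| Total | Wanted | Also counted |
|---|---|---|
| Caliper volume | Tumor | Muscle |
| Antibody signal | Three-chain form | Single chains |
| Intake minus urine | Body water | Stool water |
| Weight regained | Body water | Gut contents |

The shake could therefore win undeservedly. Unlike the parallels, the remedy is mainly fuller bookkeeping.

Hard exercise followed by concentrated milk can produce malabsorption even in seemingly tolerant people, with stool losses that nullify or reverse a urine saving. For each drink:

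- Calculate water consumed as drink mass minus solids.
- Collect and weigh urine and stool separately.
- Subtract urine, 75–90% of stool mass, sweat and respiratory losses.
- Cross-check against plasma osmolality and volume.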